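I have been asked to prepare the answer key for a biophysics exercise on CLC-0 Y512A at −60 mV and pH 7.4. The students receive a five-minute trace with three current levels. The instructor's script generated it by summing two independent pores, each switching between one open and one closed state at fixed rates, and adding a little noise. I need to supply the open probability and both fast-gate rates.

The script gives each pore just two states, and nothing in it shuts both pores together. Every zero-current interval is therefore a chance overlap of two fast closures.

That matters because a real Y512A patch would still inactivate frequently under these conditions. Some slow closures would hide among the fast ones, and I would have to drop zero-current events longer than about five fast closed-time constants to avoid underestimating opening. Here, even the longest gaps belong to the fast distribution. Cutting them would only throw away valid data, so I will keep all five minutes.

I will idealize the trace, total the time T at each level and count the transitions N between levels. The key will give Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), an opening rate of (N₀₁ + N₁₂)/(2T₀ + T₁) and a closing rate of (N₂₁ + N₁₀)/(2T₂ + T₁). Finally, I will compare these with the rates entered in the script, which they should match apart from sampling error and any missed brief events.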